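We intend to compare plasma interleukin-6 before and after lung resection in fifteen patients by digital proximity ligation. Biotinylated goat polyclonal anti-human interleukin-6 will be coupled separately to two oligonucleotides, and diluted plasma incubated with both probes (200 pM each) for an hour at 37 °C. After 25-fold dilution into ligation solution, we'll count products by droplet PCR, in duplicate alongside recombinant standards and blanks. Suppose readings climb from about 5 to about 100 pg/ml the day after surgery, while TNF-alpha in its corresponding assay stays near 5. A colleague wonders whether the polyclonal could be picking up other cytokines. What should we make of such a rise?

Read it as a real, roughly twentyfold rise in interleukin-6, as expected the day after major surgery. Cross-reactivity is a poor explanation because signal requires two probes to bind the same molecule or complex. Another cytokine would have to be recognised at two sites by antibodies at only 200 pM, then retain both through a 25-fold dilution. Weak cross-binding is very unlikely to manage that, and other cytokines, mostly at pg/ml levels themselves, are too scarce to compensate through abundance. The flat TNF-alpha also argues against a general increase in ligation background in postoperative plasma, and fits the usual response to surgical injury, in which circulating TNF-alpha changes little.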